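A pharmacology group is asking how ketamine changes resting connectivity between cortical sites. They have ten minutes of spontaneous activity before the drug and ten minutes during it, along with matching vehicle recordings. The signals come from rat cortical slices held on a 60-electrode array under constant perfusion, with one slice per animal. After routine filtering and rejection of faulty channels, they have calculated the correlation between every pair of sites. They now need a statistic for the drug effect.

Each recorded trace arises as local activity plus contamination, x = s + a. If two sites have signal variance V and signal covariance C, and share an independent artefact of variance A, their correlation is r = (C + A)/(V + A). A drug can therefore raise r just by raising A.

That happens in fMRI when ketamine alters heartbeat, breathing or head movement. Structured artefact survives ordinary regression, so one compares clean-up with and without independent component analysis, which can reverse the predominant direction, and checks regressor count with phase-randomised surrogates.

These signals, however, come from slices under constant perfusion. There is no heartbeat, breathing or head movement for ketamine to alter, so that route to a larger A is absent and the usual comparison applies.

Because the sampling variance of r depends on its value, transform it and calculate d = atanh(r_during) − atanh(r_before). Average d over site pairs within each slice, since the slice is the independent unit. Then compare ketamine with vehicle using a two-sample test, which allows for drift over time.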